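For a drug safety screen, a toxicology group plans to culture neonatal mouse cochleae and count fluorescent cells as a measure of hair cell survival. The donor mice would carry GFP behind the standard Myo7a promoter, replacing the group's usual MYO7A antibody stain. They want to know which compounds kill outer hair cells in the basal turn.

**1. What would a hasty count get wrong?**

It would score living basal outer hair cells as dead, because they are essentially dark even without drugs.

**2. Why does the antibody still label them?**

It detects several isoforms. The promoter follows only the canonical one, whereas these cells apparently use another start site.

**3. What should the group change?**

They should replace the promoter, for example by crossing a CAG-loxP-stop-loxP-GFP reporter to Gfi1-Cre. Before screening, they should confirm that MYO6-positive basal outer hair cells fluoresce in untreated cultures of matching age.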